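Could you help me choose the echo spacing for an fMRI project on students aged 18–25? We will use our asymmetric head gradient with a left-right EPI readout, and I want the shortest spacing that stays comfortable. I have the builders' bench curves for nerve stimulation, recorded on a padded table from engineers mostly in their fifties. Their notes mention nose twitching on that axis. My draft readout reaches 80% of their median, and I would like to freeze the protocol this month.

Hold off on fixing the spacing, because that readout could exceed your students' median threshold. On a face-stimulating axis, both youth and deeper insertion lower the threshold, the latter by perhaps 20 mT/m per centimeter. The engineers were older and may have lain farther out. Losing a third of the bench value is plausible, although evidence across coils is thin.

First, measure the left-right axis in the scanner on 20–30 people of student age. Use your RF coil, fully inserted, and confirm the glabella's offset on localizers. Find first sensation at several rise times spanning your candidate ramps, then repeat 2 and 4 cm footward.

Next, keeping those who felt nothing, fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ. Here τ and G are zero-to-peak rise time and amplitude, and φₖ are centered age and offset.

Finally, choose the shortest spacing whose ramp and amplitude give an acceptably low P for your youngest, deepest participants, and pilot that readout. Footward positioning can buy speed, but distortion and resolution loss become limiting beyond about 2 cm.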